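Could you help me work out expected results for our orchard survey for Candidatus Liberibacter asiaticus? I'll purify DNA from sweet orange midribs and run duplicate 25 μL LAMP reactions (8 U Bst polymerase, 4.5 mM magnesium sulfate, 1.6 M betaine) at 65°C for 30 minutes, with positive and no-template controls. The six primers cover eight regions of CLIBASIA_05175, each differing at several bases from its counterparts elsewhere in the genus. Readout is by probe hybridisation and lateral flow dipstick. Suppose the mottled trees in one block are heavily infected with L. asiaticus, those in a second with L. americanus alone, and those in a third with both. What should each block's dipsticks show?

My first question is whether L. americanus could amplify, since a no-template control says nothing about related DNA. LAMP can tolerate an isolated mismatch, but here all eight regions differ at several bases. For a false positive, the inner primers would have to bind, extend and form working loops despite those mismatches, at 65°C in betaine and within 30 minutes. That is very unlikely even in a heavily infected tree. Orange DNA and unrelated microbes are poorer matches still, and a test line also requires the probe to hybridise to the product.

Next I consider how the field samples differ from the positive control. Midrib extracts can carry polysaccharides and phenolics that a clean control lacks, so inhibition would not cancel between them. But the DNA is purified, midribs are rich in the phloem where the bacterium lives, and heavy infection should put the target orders of magnitude above the detection limit. Inhibition would have to be nearly complete to erase an endpoint signal.

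The mixed block differs in also containing L. americanus DNA. Could that compete? The primers vastly outnumber the genomes, and a template that does not amplify consumes essentially no reagents, so I see no reason for it to mask L. asiaticus.

I therefore expect both test and control lines from the first block, the control line alone from the second, and both lines from the third. Duplicates should agree, with the positive control giving both lines and the no-template control only the control line. The first and third blocks will look alike, so the strips cannot reveal mixed infection. I would report the second as “L. asiaticus not detected”, since those trees are still diseased and would need an L. americanus assay to show it.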